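A flat current trace is easily misread as a dead pump. When a light-driven ion pump is tested in frog egg cells, a fluorescent protein on its tail can silence it, possibly by obstructing it or hindering delivery to the surface. The trace describes the construct, and we ask users to remember that this holds for any engineered protein.

Consider this request to our facility.

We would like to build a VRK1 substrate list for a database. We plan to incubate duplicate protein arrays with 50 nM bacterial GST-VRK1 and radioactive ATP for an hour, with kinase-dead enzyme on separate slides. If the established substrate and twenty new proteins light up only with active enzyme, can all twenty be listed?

Here too, one fusion represents the natural protein, although an attachment can reshape its interactions. GST corresponds to the fluorescent protein, and the spots to the current. The error can run the opposite way, however, putting false entries on your list, so it is the positives that need retesting.

For unresolved reasons, GST-VRK1 can label histone H3 where untagged VRK1 does not, while both handle the established substrate alike. Your hits might be similar. Kinase-dead slides would be blank regardless, and overlap with other GST-based screens would settle nothing.

Before depositing the list, bring us one preparation in two portions, one mock-treated and the other cleaved and freed of GST and protease. We will compare them at matched molarity, in the linear range, on each hit and the established substrate. List as in vitro substrates those whose relative signal survives cleavage.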